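A patch electrode needs a smooth membrane to seal against, and the engineered human cells called BeHAPe often fail to offer one. Fresh medium and ordinary pipetting make them bulge, probably owing to a stray mutation. Gentler handling in previously used medium helps. What looks like a bad culture can thus be a product of its preparation.

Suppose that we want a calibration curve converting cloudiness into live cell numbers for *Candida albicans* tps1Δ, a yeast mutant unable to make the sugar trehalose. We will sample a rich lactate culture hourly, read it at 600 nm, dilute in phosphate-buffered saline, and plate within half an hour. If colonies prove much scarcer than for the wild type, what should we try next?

Once again, a routine designed for normal cells is being applied to modified ones, which may not withstand it. Saline takes the place of the fresh medium, and missing colonies that of the failed seals. Simply plating more would yield countable plates while building the loss into the curve, making the culture seem less alive than it is.

Change the diluent next, since gentler pipetting would not address the likely cause. This mutant dies in the saline within 20 minutes, apparently because the surroundings are too dilute for it. Nor can the loss be trusted to divide out when samples are compared. Split one sample of each strain among saline, growth medium and 1 M sorbitol, wait half an hour, and plate. Sorbitol should match the medium. If it does, rebuild both strains' curves using it at every dilution.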